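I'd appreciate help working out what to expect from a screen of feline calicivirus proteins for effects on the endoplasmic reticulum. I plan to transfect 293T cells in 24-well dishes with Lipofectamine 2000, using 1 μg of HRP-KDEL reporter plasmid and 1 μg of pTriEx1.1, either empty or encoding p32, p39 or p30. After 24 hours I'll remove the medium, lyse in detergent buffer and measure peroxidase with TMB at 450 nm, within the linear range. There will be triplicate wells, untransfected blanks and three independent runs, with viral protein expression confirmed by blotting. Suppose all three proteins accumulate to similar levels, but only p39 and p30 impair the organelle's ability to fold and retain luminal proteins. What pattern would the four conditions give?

Let's work out what reaches the TMB. HRP needs to fold, form disulfides and acquire haem and calcium, and KDEL retrieval keeps it inside the cell. Misfolded enzyme is inactive, and escaped enzyme leaves when we remove the medium, so both defects lower our signal.

Could making any second protein do the same? We have 2 μg of DNA per well, against a usual load of roughly 0.8 μg, so competition for expression is plausible. Empty vector matches the DNA and promoter load, but not the translation burden, which might cost a few tens of percent as a rough guess. However, p32 accumulates to a similar level and is of similar size, so it should impose about the same cost as p39 and p30. Competition would have to differ substantially among them to create or hide the contrast.

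We should also compare rates, since reporter made before damage develops could remain active. Both plasmids begin expressing together, and most product accumulates in roughly the last twelve hours, when the viral proteins are already present. Secretion takes roughly an hour or two, so even early reporter can escape once retention fails. We may keep a residual signal, but it is unlikely to mask the defect.

We should see high blank-subtracted A450 with empty vector, similar or modestly lower values with p32, and clearly lower values with p39 and p30, probably still above the blanks. Their drop relative to p32 is the best measure of the specific effect, although it won't distinguish failed folding from failed retention.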